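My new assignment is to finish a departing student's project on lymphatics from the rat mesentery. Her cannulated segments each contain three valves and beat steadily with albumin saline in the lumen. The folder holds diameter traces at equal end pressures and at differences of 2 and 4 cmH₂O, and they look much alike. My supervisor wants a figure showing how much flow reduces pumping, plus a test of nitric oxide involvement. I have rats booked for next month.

Before blaming her dissections, I should remember that flat traces are normal for this preparation. With three or four valves and plain albumin saline, even healthy vessels seldom respond to 4 cmH₂O. The gradient drives Q = ΔP/(pipette resistance + vessel resistance), and the wall feels a shear of 32μQ/(πD³), where μ is viscosity and D is internal diameter. Extra length probably leaves too little shear for much nitric oxide release. Repeating her protocol would mostly give me more flat traces.

Nothing in this figure requires length, so my main change is to use two-valve segments. Most respond without additives, falling to around half their resting frequency.

My bench sequence starts with resistance-matched pipettes, about 100 µm across the outside of the tip, filled with saline containing 0.5% albumin. The vessel rests at 37°C and 3 cmH₂O for 45–60 minutes. Recording under albumin-free superfusate, I hold inlet/outlet at 3/3, then 4/2, then 5/1 cmH₂O, giving each two minutes. I restore 3/3 and keep the vessel only if amplitude regains at least 75% of baseline within ten minutes. Then I bathe it in 100 µM L-NAME for 20–30 minutes and repeat. Loss of the response would support native nitric oxide dependence.

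Should my supervisor insist on three valves, I can put 1 mM L-arginine throughout the tubing, pipettes and lumen, which brings out inhibition in most long vessels. Those get labelled as enhanced and stay out of the blocker group, since arginine often outcompetes 100 µM L-NAME. A 1 mM dose of the blocker would itself erode contractions.

I also want one fresh vessel prepared her way and given 1–10 µM acetylcholine without L-NAME. Slowing of roughly 30%, together with a flow response in short segments, would point to inadequate shear. That explanation has not been confirmed by measuring shear, and the supporting work is small, so my first week is a pilot.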